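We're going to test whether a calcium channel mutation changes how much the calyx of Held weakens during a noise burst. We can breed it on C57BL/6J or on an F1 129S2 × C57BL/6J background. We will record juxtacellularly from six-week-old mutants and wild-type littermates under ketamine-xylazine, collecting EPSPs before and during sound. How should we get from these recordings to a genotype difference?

Spontaneous events supply each cell's baseline, so depression is D = 1 − (late-burst EPSP slope / pre-sound slope). Detecting reduced depression requires sizable wild-type D. The hybrids fire spontaneously about twice as fast as C57BL/6J and barely depress, whereas wild-type C57BL/6J cells below 20 Hz lose about 40%.

If a fraction f of cells is that quiet in both genotypes, the pooled difference is f × (quiet difference) + (1 − f) × (fast difference). With f near one half, pooling halves an effect confined to quiet cells. Therefore, breed on C57BL/6J and compare genotypes separately below and above 20 Hz.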